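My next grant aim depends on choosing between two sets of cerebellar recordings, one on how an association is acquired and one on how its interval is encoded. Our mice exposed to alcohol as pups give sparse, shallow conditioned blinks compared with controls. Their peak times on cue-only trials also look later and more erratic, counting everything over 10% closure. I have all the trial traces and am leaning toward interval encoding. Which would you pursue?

The usual basis for this choice is a comparison of all latencies above 10% closure, but that includes small spontaneous twitches occurring at arbitrary times. Where learned blinks are sparse, twitches carry more weight, so poor acquisition alone can look like a faulty clock.

Before choosing, graph trial amplitude against peak time for each treatment. Tall blinks clustered near the expected puff, above a wide band of shallow events, would suggest preserved timing.

Make your primary model `latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, run for peak and for onset. Leave amplitude uncentered, and check that the treatments share a range of sizes. View the unadjusted fit beside it, because alcohol could alter size and timing together.

Next, set a cutoff above the shallow band with treatment labels masked. Refit, and recompute each mouse's coefficient of variation, since adjusting means cannot remove the erratic scatter.

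Pursue interval encoding if large, size-matched blinks remain late or variable. Otherwise, acquisition is the better supported aim, although a wide confidence interval would leave timing unresolved.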